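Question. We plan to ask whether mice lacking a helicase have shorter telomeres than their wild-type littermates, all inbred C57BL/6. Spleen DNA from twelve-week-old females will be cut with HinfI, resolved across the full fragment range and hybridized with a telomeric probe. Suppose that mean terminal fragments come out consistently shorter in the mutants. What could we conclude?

Model answer. A whole fragment is being measured to learn about one part of it, and such totals overstate the part whenever something else contributes. Scoring rehydration as drink minus urine, for instance, counts stool water as retained and flatters whichever drink is less well absorbed. Mouse HinfI fragments likewise include roughly 10 kb of subtelomeric DNA, which flatters them beside human fragments.

To upset a ranking, however, the extra contribution must differ between groups. These littermates share an inbred background and are analysed with one enzyme, so their subtelomeric contribution is the same. Compare the means directly and conclude that the mutants have shorter telomeres in the spleen.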